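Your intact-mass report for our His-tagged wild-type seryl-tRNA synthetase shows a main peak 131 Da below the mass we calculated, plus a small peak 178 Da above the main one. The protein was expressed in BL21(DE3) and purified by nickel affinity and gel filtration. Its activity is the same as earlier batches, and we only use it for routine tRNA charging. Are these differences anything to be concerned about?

No, both differences are common for a His-tagged protein made in E. coli, and the batch is fine for routine charging.

The main peak, 131 Da below the calculated mass, matches removal of the initiator methionine. The host's methionine aminopeptidase does this efficiently when the second residue is small, such as the glycine found at that position in many His-tag constructs.

The small peak 178 Da higher is almost certainly N-terminal gluconoylation. BL21(DE3) lacks 6-phosphogluconolactonase, so a reactive lactone accumulates and modifies the N-terminal amino group of some molecules. You may also see a peak 258 Da above the main one in other batches, which is the phosphorylated form of the same adduct.

Neither change should affect charging, as your unchanged activity bears out, and no further purification or analysis is needed. Record the mass without methionine as the expected value for future batches, and expect the size of the minor peak to vary a little between preparations.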